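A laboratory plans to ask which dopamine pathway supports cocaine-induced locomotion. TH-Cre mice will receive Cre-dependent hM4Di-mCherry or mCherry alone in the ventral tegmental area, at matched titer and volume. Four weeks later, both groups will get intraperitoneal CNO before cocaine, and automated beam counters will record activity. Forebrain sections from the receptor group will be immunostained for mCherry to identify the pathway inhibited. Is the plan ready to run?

An interaction between CNO itself and cocaine is the familiar objection, and it is met by giving both drugs to both groups.

The weaker step uses the location of a molecule to establish the extent of a cell. A membrane protein accumulates where the cell sends and retains it, and may be undetectable elsewhere. A treatment acting at the cell's center can thus have consequences in places that the stain never shows.

Here the molecule is the tagged receptor, and the treatment is CNO acting on midbrain cell bodies. Expect staining mainly in the ventral striatum. The laboratory would be tempted to call the effect mesolimbic and dismiss a dorsal contribution that it had never excluded.

Axonal hM4Di-mCherry is not a dependable projection map. Unfused mCherry can mark the striatum more widely despite similar midbrain expression, and antibodies do not close the gap. Different trafficking is the probable reason, although the evidence is qualitative, and expression level or injection variability could contribute. Weak dorsal staining therefore cannot establish that dorsal outputs escaped inhibition.

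The plan is ready once its histology includes the controls. Match serotype, promoter, coordinates and expression time as well as dose of vector. Verify that the two groups have similar labeled cell bodies, and inspect the substantia nigra, which supplies the dorsal striatum. Then process corresponding striatal sections together and image them at the same settings. Agreement between the maps would support preferential targeting. If free mCherry extends further, report that whole territory as potentially affected, and call no part of it spared without measuring dopamine release there with and without CNO.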